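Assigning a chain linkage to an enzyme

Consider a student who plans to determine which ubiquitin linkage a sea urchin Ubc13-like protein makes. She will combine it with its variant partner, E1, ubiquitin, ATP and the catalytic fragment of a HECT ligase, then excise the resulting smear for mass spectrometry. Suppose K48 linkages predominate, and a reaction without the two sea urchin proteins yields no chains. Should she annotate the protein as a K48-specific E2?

The HECT fragment is the detail that matters. HECT ligases generally set linkage themselves, and these chains may not have passed through the candidate at all. A truncated HECT ligase can polymerize ubiquitin with a noncatalytic variant despite a blank E2-free control. Support for this is narrow, coming from human HUWE1 with Leishmania proteins, so the student must check her own system.

She first tests the candidate with only E1, ubiquitin and ATP, seeking a shifted band that reduction abolishes. The partner is excluded because it can weaken that band. She then compares the wild type with a folded, independently purified catalytic cysteine-to-alanine mutant at matched concentration, retaining the E2-free control. She repeats the comparison with a compatible RING ligase, running each ligase with and without the partner. Monoubiquitinated protein and free chains, including di-ubiquitin, count as evidence of product.

The K48 annotation should be withheld. Once charging is established, she should measure linkage on chains from the RING reaction that the wild type makes and the mutant does not.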